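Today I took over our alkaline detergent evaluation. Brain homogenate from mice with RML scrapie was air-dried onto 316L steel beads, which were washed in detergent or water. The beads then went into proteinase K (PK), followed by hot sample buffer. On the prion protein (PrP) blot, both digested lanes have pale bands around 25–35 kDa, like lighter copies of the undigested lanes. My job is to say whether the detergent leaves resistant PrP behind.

The enzyme met this protein while it was still dried onto steel. Under those conditions resistant PrP can fade without dropping the customary 6–8 kDa. Shielded cleavage sites might explain that, though this is unproven. Writing these lanes off as failed digests could hide real contamination.

What I lack is a set of beads coated with uninfected brain and handled identically. I will rerun with those and both free homogenates, each with and without PK, starting at 25 µg/mL for 30 minutes at 37°C with shaking. I will load equal bead equivalents and probe the PrP core.

I need convincing undigested signal from both bead sets, complete clearance of uninfected beads and homogenate, and a shifted core from infected homogenate. Should uninfected beads keep their bands, I must titrate PK before interpreting anything.

Once those checks pass, persistent bands on infected beads mean resistant residue, moved or unmoved, with no fixed intensity ratio required. I will compare the detergent against water and sodium hydroxide. Evidence for this pattern is narrow and qualitative, so I will also check the beads for seeding activity.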